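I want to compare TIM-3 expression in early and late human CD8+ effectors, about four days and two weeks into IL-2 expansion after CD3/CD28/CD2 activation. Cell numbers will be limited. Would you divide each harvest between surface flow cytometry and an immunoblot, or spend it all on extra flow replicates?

Divide each harvest. Over that interval, surface TIM-3 declines while actin-normalized total protein increases, and late effectors hold more of their TIM-3 internally. Extra flow replicates would only sharpen a trend that can point the wrong way for overall expression.

Surface-stain one portion and blot equal cell numbers from the other. Calculate the total both per cell and per β-actin, so you can recognize a rise produced by normalization alone. Judge protein content by the total per cell, and present the surface result separately.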